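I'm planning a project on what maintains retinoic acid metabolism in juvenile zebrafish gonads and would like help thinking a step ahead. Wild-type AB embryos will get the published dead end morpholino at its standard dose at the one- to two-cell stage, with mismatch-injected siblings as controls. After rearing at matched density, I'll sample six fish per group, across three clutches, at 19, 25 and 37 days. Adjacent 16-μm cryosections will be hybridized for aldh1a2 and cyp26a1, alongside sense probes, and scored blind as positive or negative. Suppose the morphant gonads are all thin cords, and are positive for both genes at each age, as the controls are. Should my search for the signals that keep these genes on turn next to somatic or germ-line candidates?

The stain reports transcripts in whichever cells remain. If germ cells were essential for expression, gonads lacking them should become negative, provided nothing else supplied the signal.

Surviving germ cells could supply it, since the morpholino wears off. However, dead end is needed early, and lost primordial germ cells are not replaced. Substantial escape should produce some expanding gonads by 37 days. Uniformly thin cords argue against that, and occasional survivors could hardly explain positivity in every fish across three clutches. A vasa stain on spare sections would confirm depletion.

Background or neighbouring tissue could also make a tiny cord appear positive. Sense probes address background, while misassigned staining would have to recur for both genes at every age, which is unlikely when the cord can be followed through adjacent sections.

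The search should turn to somatic candidates, including gonadal supporting and interstitial cells and circulating hormones. The result indicates that germ cells are unnecessary for keeping either gene detectably on from 19 to 37 days. They could still adjust expression levels or patterns, which positive-or-negative scoring would not reveal.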